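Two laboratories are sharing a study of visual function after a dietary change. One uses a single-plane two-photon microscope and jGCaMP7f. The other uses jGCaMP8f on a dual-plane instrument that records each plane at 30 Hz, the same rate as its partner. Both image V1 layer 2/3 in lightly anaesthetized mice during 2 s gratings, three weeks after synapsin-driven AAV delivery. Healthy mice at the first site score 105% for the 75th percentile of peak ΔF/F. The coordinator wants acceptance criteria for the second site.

**1. What amplitude should the second site expect?**

It should expect roughly 40%, far below its partner's value. First align the analyses. Subtract 0.7 times the neuropil signal and calculate (F − F0)/F0, averaging F0 over the 0.7 s before stimulus onset. Take each cell's peak during its preferred stimulus, using five trials and the same inclusion rules.

Then multiply the old benchmark by the ratio of new to old indicator. Relative to jGCaMP7f, this is about 0.4 for jGCaMP8f, 0.85 for jGCaMP8m and 1.9 for jGCaMP8s. Here, 105% × 0.4 gives 42%. Even a relaxed target of 80% would fail healthy mice.

**2. Why is the value lower, and how can the sampling contribution be checked?**

Every one of these jGCaMP8 variants has a larger single-spike response than jGCaMP7f, but that does not predict grating peaks. Each cell is still visited only every 33 ms, however many planes are recorded, so brief maxima are missed. Faster decay and greater linearity probably also reduce build-up during spike trains. Their relative contributions are unknown, so faster scanning may not close the gap.

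Image a narrow field at about 120 Hz, keep every fourth frame, and compare the two sets of peaks. Treat blank periods identically, because noise also inflates maxima.

**3. What belongs in the final criteria?**

Define responsive cells by one-way ANOVA at P < 0.01 for a stimulus-evoked increase, and drop any inherited ΔF/F floor. For decay measurements, also require the trial-averaged peak to exceed baseline by four standard deviations.

The ratios come from limited data and supply no between-animal range. Derive normal limits from per-animal scores of healthy jGCaMP8f controls on the second instrument. Keep responsive-fraction norms specific to the indicator too, since jGCaMP8m and jGCaMP8s reveal more responders. Remeasure the ratio for other frame rates, stimuli, cell types or expression methods, and for awake animals or time-averaged scores.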